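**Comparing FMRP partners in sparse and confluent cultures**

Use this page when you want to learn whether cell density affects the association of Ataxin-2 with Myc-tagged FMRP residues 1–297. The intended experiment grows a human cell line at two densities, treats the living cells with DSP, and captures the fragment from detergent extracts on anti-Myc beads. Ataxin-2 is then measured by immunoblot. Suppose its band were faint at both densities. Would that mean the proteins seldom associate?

A quick run at the customary 0.5–1 mM DSP could report a missing partner when what is missing is the bait. In a cultured human cell line, those concentrations shift most of this fragment to the pellet before the beads are added. Step 1 therefore matters most.

1. **Make up fresh DSP at 10 µM in PBS.** This concentration keeps the fragment largely soluble and allows known partners to be pulled down.
2. **Assign a solvent-only dish at each density.** The extent of crosslinking at 10 µM is an open question, and these dishes show whether it adds any partner recovery.
3. **Rinse the cells, then treat for 30 minutes at room temperature.** Rinsing removes amines in the medium that would consume the reagent.
4. **Quench for 15 minutes in 20 mM Tris, pH 7.5.** Tris uses up the remaining DSP so that linking does not continue during extraction.
5. **Lyse in ice-cold buffer with protease inhibitors.** Use 25 mM Tris-HCl, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. These mild conditions help complexes survive.
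6. **Centrifuge and retain both fractions.** Running matched proportions on the final Myc blot accounts for the bait, which you should find mainly in the supernatant.
7. **Capture from equal amounts of soluble protein, then wash the beads.** Confluent dishes would otherwise contribute more material.
8. **Elute in reducing sample buffer and blot for both proteins.** Reduction cleaves DSP so that each runs at its own size. Divide the Ataxin-2 signal by the Myc signal to allow for differences in capture.

Compare the densities using the 10 µM samples if they recover more Ataxin-2 than the solvent controls. Otherwise, use the controls for the comparison and omit DSP from the repeats.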